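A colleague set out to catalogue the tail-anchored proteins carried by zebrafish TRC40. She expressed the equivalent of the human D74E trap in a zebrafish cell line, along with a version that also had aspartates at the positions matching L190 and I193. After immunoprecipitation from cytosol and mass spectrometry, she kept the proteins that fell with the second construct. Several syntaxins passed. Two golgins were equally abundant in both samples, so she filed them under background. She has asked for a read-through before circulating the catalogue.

Putting charges into the TRC40 groove can change which proteins it accepts while leaving it able to bind. The human aspartate mutant loses ordinary clients but keeps or enriches golgins with a histidine in the middle of the transmembrane segment. Her filter could therefore have removed real clients.

She should first confirm that the golgins exceed an empty-vector control and inspect their transmembrane segments for a central histidine. Next she should repeat the pull-down, without detergent or crosslinker, adding a trap with lysines at the same two positions. For each construct, she should divide golgin signal by bait signal, compare that with the plain trap, and confirm by blotting.

A golgin kept by aspartates but lost with lysines probably binds the groove in a charge-sensitive way. One kept by both may bind in another mode, possibly as a chaperone substrate. Until then, both belong under "unresolved".

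The charge explanation is a hypothesis drawn from a few related human golgins and may not transfer to fish. Replacing the histidine and repeating the comparison would test it.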